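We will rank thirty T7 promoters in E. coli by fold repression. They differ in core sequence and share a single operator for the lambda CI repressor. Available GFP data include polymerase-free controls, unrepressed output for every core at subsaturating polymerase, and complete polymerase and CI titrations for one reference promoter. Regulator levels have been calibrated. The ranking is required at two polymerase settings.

We will give each promoter its own floor, β + δx, where β is background and x is polymerase level divided by that core's activation constant. Extra CI cannot remove this leak, so a common floor would flatter strong cores.

Rankings will use G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with R denoting CI. Unrepressed data will set α, β, the free exponent m and each activation constant. The reference CI curve will set the shared K_R, n and δ = (floor − β)/x. We will verify predicted floors on a contrasting core at both polymerase settings.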